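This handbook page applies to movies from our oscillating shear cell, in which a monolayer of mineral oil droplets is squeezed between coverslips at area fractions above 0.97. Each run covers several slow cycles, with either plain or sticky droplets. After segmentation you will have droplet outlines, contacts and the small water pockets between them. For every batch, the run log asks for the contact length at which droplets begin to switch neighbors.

The customary estimate lets the flat contact shrink to zero, but contacts can collapse abruptly well before that, even under slow shear.

1. Start from a flat length of one water pocket width, because assuming zero delays predicted yielding.
2. Track many contacts and log where rapid collapse begins, because that starting guess rests on one emulsion system.
3. Vary frame rate and shear rate, because snapshots give only a rough size.
4. Check simulation cutoffs against measured yielding, because they are model dependent.
5. Never infer stickiness from leftover length, because plain droplets show it too.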